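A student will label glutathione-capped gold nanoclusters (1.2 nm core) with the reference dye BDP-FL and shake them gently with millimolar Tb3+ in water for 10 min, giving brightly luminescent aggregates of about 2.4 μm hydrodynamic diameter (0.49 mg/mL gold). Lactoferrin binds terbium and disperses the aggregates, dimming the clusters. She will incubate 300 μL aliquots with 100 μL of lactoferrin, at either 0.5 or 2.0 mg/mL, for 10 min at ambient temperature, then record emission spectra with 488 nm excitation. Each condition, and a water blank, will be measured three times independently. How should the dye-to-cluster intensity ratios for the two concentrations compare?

Let's start with the signals. Lactoferrin disperses the aggregates and dims the clusters, while the dye provides the reference. More lactoferrin therefore means a smaller denominator and a larger ratio.

If we got a misleading comparison despite reproducible blanks, what could we have missed? Settling is a candidate, because the blank and the partly dispersed samples would sediment differently. For a 2.4 μm hydrated aggregate, roughly 0.2–1 g/mL denser than water, Stokes' law gives about 0.4–2 mm in ten minutes. Our 400 μL sample stands around a centimetre deep in a small tube or narrow cuvette, so only a modest fraction settles, and transferring it remixes it. The dye is also attached to the clusters, so settling removes both signals together and largely cancels in the ratio. We would need much larger flocs or a much longer wait to overturn a fourfold difference in lactoferrin. Mixing the stock before aliquoting and each sample before reading is enough.

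We therefore expect the higher dye-to-cluster ratio at 2.0 mg/mL, followed by 0.5 mg/mL and then the water blank. The final lactoferrin concentrations are 0.5 and 0.125 mg/mL, but the ratios need not differ fourfold, since the blank ratio is nonzero and the response may be nonlinear.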